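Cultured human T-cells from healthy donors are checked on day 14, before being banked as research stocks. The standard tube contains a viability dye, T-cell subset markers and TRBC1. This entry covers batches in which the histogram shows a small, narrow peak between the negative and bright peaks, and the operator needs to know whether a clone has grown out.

Such peaks commonly arise as artefacts of TRBC1-only staining, although real clones can also produce them.

1. Record clonality as indeterminate, because dimness cannot distinguish these causes.
2. Gate αβ subsets using other markers, because selecting on TRBC1 guarantees apparent uniformity.
3. Stain TRBC1 and TRBC2 together to resolve ambiguous cells, acquiring at least 200 gated events.
4. Call restriction only at TRBC2:TRBC1 ratios below 0.18 or above 5.7, where one isoform exceeds 85%.
5. Verify these cutoffs on known polyclonal cultures, because they were set for clinical specimens.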